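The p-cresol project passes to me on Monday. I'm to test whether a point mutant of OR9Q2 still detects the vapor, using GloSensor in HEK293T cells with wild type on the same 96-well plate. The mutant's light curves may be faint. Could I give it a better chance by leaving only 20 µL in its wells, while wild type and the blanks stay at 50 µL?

That would handicap the very receptor I want to help. At 20 µL, the OR9Q2 vapor peak is around a third of what it is at 50 µL. A perfectly healthy mutant would look impaired beside wild type, and a partly active one might look dead. I'd be reporting a property of the well as a property of the protein.

Could I lower everything to 20 µL for fairness? That would match the conditions, but I'd be throwing away signal while hunting for a faint response. Going above 50 µL isn't known to help, so I have no reason to build the experiment around that either.

My plate map needs mutant, wild type and empty vector, each with exposed and unstimulated wells. I'll deliver the same p-cresol dose on cotton held above the medium, record for an hour, and correct every reading against its own construct's blank before taking the maximum. At the top of Monday's bench sheet I'm writing that all six groups get 50 µL per well.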